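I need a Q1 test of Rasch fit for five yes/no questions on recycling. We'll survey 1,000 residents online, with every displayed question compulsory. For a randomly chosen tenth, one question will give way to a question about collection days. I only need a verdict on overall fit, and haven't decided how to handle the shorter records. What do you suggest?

Gaps ahead of a fit test can cause trouble through the way they're handled. Replacing them with best guesses makes the data unnaturally regular, so Q1 can reject a true model. The ordinary default, dropping incomplete records, invents no answers, but it can distort the sample if the gaps depend on the trait.

Your gaps are assigned at random, so the roughly 900 complete records are a fair sample made entirely of real answers. Under those conditions, Q1 on complete cases keeps about its nominal error rate.

Use the default. Select the residents who answered all five, fit the model, and read Q1 in the usual way.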